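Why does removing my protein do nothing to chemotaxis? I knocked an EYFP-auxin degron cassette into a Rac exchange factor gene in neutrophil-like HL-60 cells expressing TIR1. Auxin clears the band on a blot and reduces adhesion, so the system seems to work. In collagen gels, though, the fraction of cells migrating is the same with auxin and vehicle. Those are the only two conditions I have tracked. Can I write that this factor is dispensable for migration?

An auxin-versus-vehicle comparison measures only the function that the tagged protein still had before you added auxin. If the EYFP fusion is partly defective and migration needs high activity, your vehicle cells may already have the migration defect. Adhesion might need less activity and so still respond. Neither that result nor the blot validates the line in collagen, so you cannot make the claim yet.

For this kind of question, the default construct is a linker, a minimal degron and a short epitope such as HA. A fluorescent protein is worth including only when you need to image the target live. Since you already have a line, test it first.

1. Track the untagged TIR1 parent and your clone side by side in the same collagen assay, each with and without auxin, in at least three biological replicates. Keep scoring the fraction moving, as speed among movers can stay normal.

2. Let P be the untreated parent, V the clone with vehicle and I the clone with auxin. Calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V. Check that auxin does not affect the parent.

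3. If the cost is near zero, keep the line and trust the negative result for this assay. Plenty of fluorescent fusions work well.

4. If V is well below P and I resembles V, rebuild with just the linker, minimal degron and HA. Sort on transient fluorescent Cas9 or select with a separately expressed drug marker, then clone and genotype.

5. Establish depletion with an anti-HA immunoblot time course, and repeat the four-condition experiment with the new clone.

Bulk is the probable reason that dropping the fluorescent protein helps, but the evidence is limited, and a small tag can impair a protein too. If the new clone also falls short of the parent, move the tag or use an independent perturbation.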